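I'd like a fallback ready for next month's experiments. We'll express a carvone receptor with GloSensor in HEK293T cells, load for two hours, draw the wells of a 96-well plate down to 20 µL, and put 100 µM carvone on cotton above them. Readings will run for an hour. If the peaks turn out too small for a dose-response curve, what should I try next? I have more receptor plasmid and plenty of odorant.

Both of those supplies would push harder on the cells, so first look at the step that changes what the cells live in. Stripping away the material around a biological sensor brings the stimulus closer, but helps only if the sensor keeps working as before. Otherwise, the weak output looks like poor delivery and invites you to strip away even more.

For you, that step is drawing down the medium. It removes reporter substrate and may subject the cells to drying and osmotic stress, although which of these matters is unresolved. You could end up blaming expression or potency for signal lost during plate preparation.

So try more medium first. Despite the longer diffusion path, 50 µL can be expected to give around three times the peak of 20 µL in this kind of assay. Leave 50 µL in every well and keep carvone at 100 µM for now.

That estimate rests on few receptors, so confirm it for yours in 10 µL steps, subtracting unstimulated wells of matching volume. In parallel wells, add forskolin directly to the medium at one final concentration. If that response also drops in shallow wells, suspect the cells or reporter. Then hold your chosen volume fixed across the whole carvone curve.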